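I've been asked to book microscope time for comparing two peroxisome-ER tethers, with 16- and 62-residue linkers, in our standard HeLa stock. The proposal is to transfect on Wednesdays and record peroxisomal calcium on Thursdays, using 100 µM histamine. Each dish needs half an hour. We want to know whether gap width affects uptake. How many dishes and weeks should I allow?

Before counting, I notice that the controls already possess what we mean to give them. An addition is then measured against a hidden dose of itself, and its importance is easily missed. I remember that iron-starved Pseudomonas makes so much of the pigment pyoverdine that added pigment's ability to stimulate production shows only once the controls are kept from making it.

Our cells make their own contacts through ACBD5. These probably conceal differences between tethers, since two that both increase uptake in normal HeLa can rescue unequally after depletion. I could spend months replicating a misleading tie.

So I need six conditions: short tether, long tether and non-bridging control, each with control or ACBD5 siRNA. That means siRNA on Monday, plasmids on Wednesday, and at least three hours of imaging on Thursday, doubled for the cytosolic sensor repeat, with spare wells for an immunoblot.

I also need images of every cell. Linkers can affect both targeting and peroxisome position, so equal expression won't make this a test of width. I'll keep cells that overlap in peroxisomal tether signal and distance from the nucleus. I'll book three pilot weeks, count independent transfections as replicates, and size the full run on the interaction between tether and depletion.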